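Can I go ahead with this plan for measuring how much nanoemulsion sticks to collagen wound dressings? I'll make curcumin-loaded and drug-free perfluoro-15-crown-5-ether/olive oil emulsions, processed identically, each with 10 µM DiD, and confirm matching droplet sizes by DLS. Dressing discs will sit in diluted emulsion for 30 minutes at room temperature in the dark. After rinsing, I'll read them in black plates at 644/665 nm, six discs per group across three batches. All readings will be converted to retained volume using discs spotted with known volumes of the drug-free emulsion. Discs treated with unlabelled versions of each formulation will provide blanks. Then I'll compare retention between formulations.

The fluorescence of a rinsed disc depends on both the volume retained and the brightness of that emulsion per unit volume. Converting every reading with drug-free standards assumes that DiD is equally bright with and without curcumin. Any difference in brightness would appear as a difference in retention.

Direct optical interference is unlikely. Curcumin absorbs mainly near 425 nm, so it should neither be excited appreciably at 644 nm nor absorb emission at 665 nm. The unlabelled formulations account for background from the drug, oil and collagen. Darkness limits photobleaching, and spotting standards onto discs accounts reasonably for scattering by the dressing.

Spectral separation does not rule out an effect on the dye itself, however. Neither DiD nor curcumin dissolves appreciably in perfluorocarbon or water, so both are concentrated in the olive oil and at the droplet interface. There, curcumin could change the dye's aggregation, local environment or chemical stability, or quench it at short range. It could also change how much DiD is incorporated during processing. The size and direction of any effect are uncertain, but equal nominal dye concentrations do not guarantee equal signals.

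Nothing in the plan would expose this risk. DLS measures size, and blanks without DiD cannot reveal altered DiD brightness. Six discs and three batches would simply reproduce the bias. If curcumin dimmed the dye by a quarter, identical adhesion would be reported as 25% lower retention, confounding precisely the comparison of interest.

The remedy needs only some additional discs and emulsion already being made. Known volumes of the curcumin-loaded emulsion can be spotted alongside the drug-free standards and read under the same conditions. If the slopes agree, the conversion is unchanged, and if they differ, the separate curves correct for it without any need to identify the mechanism.

Go ahead with that one change: convert each formulation's readings using a standard curve made from the same formulation and batch.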